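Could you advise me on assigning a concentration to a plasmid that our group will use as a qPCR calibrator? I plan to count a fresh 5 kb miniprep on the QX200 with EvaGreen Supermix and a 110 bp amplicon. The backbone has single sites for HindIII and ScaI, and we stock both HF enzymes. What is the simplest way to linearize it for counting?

The simplest way is to put the enzyme straight into the supermix, but that means trusting it under conditions other than those in which its units were defined. Activity doesn't always survive such a move, and an instrument downstream will report a number either way.

Your plasmid would then stay supercoiled, which can mean poor amplification, intermediate droplets and a low count. A calibrator labelled too low would make every later qPCR estimate too low as well.

In this supermix, HindIII-HF leaves plasmid mostly supercoiled after 15 minutes at room temperature, recommended or not. It does cut at 37 °C. ScaI-HF cuts on the bench, although some circles remain. The difference is unexplained and the evidence is limited, so look for yourself.

Make 22 µL reactions containing 1× supermix, 5.5 U of HindIII-HF and about 140 ng of plasmid. Give one 15 minutes on the bench and another 15 minutes at 37 °C. Run them on agarose beside uncut plasmid and a digest in the supplied buffer. The warmed sample should shift from the fast supercoiled band to 5 kb. If so, give your diluted counting reactions that incubation before making droplets, and check that warming adds no positives to the blanks.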